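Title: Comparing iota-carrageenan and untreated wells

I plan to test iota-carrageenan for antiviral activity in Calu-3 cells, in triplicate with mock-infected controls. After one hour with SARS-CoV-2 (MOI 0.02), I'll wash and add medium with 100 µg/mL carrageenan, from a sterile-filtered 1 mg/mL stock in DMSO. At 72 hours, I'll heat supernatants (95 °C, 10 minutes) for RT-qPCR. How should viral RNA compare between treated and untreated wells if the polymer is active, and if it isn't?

If I imagine wrongly declaring this polymer antiviral while the mock wells stay negative, I need to ask what else could lower the signal. Working backwards, I reach the heated supernatant. Heating removes nothing, so without extraction the carrageenan enters the RT-qPCR. Sulfated polysaccharides, like heparin, strongly inhibit reverse transcriptases and polymerases. Even a tenfold dilution into the reaction leaves about 10 µg/mL, enough to make substantial inhibition likely. Mock wells cannot reveal this because they have no viral template.

Further back is the stock. Going from 1 mg/mL to 100 µg/mL is a tenfold dilution, so treated wells contain 10% DMSO for three days. That is far above the roughly 0.1–0.5% normally used, and should badly damage Calu-3 cells and curtail virus production. Untreated wells have no such exposure. Treated mock wells would reveal the damage only if I examined their viability.

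Could carrageenan itself harm the cells? It is generally well tolerated at this concentration, so I think that is minor beside the solvent.

I therefore expect much less measured viral RNA in treated wells, possibly none detectable, whether or not the polymer is active. This comparison cannot distinguish the two. I would prepare the stock in warm water or saline, match the vehicle, and measure viability in treated uninfected cells. I would also extract the RNA and check for inhibition with a spiked RNA control, since sulfated polymers can survive purification. Adding carrageenan to untreated supernatant just before processing would test the artefact directly. With those changes, an active polymer should lower RNA by limiting spread from the initially infected cells, while an inactive one should match the vehicle.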